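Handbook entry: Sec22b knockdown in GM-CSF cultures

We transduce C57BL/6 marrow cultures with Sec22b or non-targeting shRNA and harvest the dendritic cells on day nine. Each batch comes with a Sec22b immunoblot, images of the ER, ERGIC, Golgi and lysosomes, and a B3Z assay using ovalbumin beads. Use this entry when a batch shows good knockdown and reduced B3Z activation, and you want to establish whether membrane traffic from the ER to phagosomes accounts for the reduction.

Steps 1 to 3 matter most. The knockdown can nearly abolish storage endosomes without disturbing ER or lysosome staining. These endosomes carry insulin-regulated aminopeptidase (IRAP), whose absence alone accelerates phagosome maturation and lowers cross-presentation.

1. Co-stain Sec22b with IRAP and with syntaxin 6. The latter tells you whether more than IRAP itself is missing.
2. Include GM130 for Golgi changes and TAP1 or LAMP1 as a stable control. Add EEA1 if there is room, since early endosomes should be largely spared.
3. Collect at least ten unsaturated confocal planes per stack, keeping settings constant across conditions. Plot each marker's cellular mean against Sec22b, because variation between cells reveals dose dependence. With depletion, expect strongly positive correlations for IRAP and syntaxin 6, a weak one for EEA1 and a negative one for GM130. Normal IRAP and syntaxin 6 make this confounder unlikely.
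4. On sum projections, divide syntaxin 6 integrated density by area inside and outside the Golgi. Compare outside-to-inside ratios between conditions. Syntaxin 6 also resides in the trans-Golgi network, so this separates relocation from general loss.
5. If endosomes are depleted, give ovalbumin beads for 20 minutes and chase for zero or 40 minutes. Measure LAMP1, Rab7 and remaining ovalbumin on isolated phagosomes by flow cytometry, since whole-cell LAMP1 cannot report maturation. Early marker arrival and rapid antigen loss resemble IRAP deficiency.
6. Measure phagosomal calnexin or TAP to assess ER delivery itself, preferably including IRAP-knockout cells. Do not substitute an inhibitor, which lowers presentation without detectably altering maturation.
7. Restore endosomes and presentation with shRNA-resistant Sec22b, or confirm by Sec22b knockout. Evidence for the depletion rests on one unrescued hairpin with reported off-target effects.

Record any IRAP loss as a possible contributor, since its causal role in this knockdown remains unproven.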